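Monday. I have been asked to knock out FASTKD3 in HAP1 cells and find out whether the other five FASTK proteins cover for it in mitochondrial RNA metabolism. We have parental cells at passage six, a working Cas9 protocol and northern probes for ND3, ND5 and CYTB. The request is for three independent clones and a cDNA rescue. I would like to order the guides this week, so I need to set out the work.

The question assumes that our cells make all six proteins. HAP1 can lack detectable FASTKD2 mRNA and protein, in which case my single knockout would be missing two members. All three clones and the rescue would inherit that gap without revealing it. Laboratories differ on this, and some stocks appear to express FASTKD2, so I have to test ours.

1. Before ordering guides, I will measure all six members in our parent by RT-PCR and immunoblot. I will blot whole-cell lysate and enriched mitochondria, with a mitochondrial loading control. Each assay needs an expressing line alongside, such as 143B for FASTKD2, or a blank lane could just mean a failed assay. Everything else depends on this step.

2. If FASTKD3 itself is absent, there is nothing to remove. I would change lines, or introduce it and compare with empty vector.

3. If FASTKD2 is absent, I will report that and limit claims about compensation to the expressed members. To see what FASTKD3 loss does alone, I will restore FASTKD2 in both parent and knockout, or repeat the edit in a line expressing both. A smaller knockout effect after restoration would support compensation. Whether the absence changes the phenotype at all is unknown.

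4. After editing, I will blot the family again, along with the processing factors MRPP1 and ELAC2, looking for rises and falls. FASTKD3 loss can lower FASTKD5, so some effects could be indirect. Rescue should return these proteins to parental levels.

5. I will compare single and double knockouts for each transcript, measuring precursors and mature RNA, since relatives can cooperate on one RNA and oppose each other on another.

6. I will measure mitochondrial translation before claiming lost function, because very little mature ND5 mRNA can sustain normal synthesis.

If all six are expressed and the other five stay unchanged, I can interpret this as an ordinary single knockout.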